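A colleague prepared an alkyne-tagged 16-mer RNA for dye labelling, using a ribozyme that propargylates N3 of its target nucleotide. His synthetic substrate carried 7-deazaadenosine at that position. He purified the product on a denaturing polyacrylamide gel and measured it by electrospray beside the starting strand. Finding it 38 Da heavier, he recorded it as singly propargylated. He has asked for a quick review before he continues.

Accept the assignment and go on to the dye labelling. One propargyl group adds 38.02 Da, and that is the right expectation for this substrate both before and after the gel.

A different target would be needed if the reacting nucleotide were ordinary adenosine. There, N3 propargylation allows water to open the six-membered ring, and the formamide (+56 Da) deformylates during denaturing gel purification. A crude product at +38 Da then becomes an aminoimidazole at +28 Da, which still clicks but is hard to see at 260 nm in a digest. The corresponding methyl and allyl adducts make that change only in part.

His strand has 7-deazaadenosine at the reaction site, and this analogue stays at +38 Da once propargylated. He therefore has no reason to subtract 10 Da, repeat the preparation for a crude comparison or search a digest for ring-opened products. The starting strand already supplies the proper reference. He can file both spectra and set up the copper-catalysed click reaction in his usual way.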